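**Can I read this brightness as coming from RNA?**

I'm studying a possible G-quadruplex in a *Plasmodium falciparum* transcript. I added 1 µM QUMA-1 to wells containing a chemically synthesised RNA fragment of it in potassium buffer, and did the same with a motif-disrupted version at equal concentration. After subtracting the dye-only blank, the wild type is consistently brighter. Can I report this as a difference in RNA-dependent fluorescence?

**Best answer**

People usually attribute QUMA-1 fluorescence directly to RNA, which goes wrong when parasite DNA is also present. In fixed *P. falciparum*, much of the staining appears to be nuclear and removable by DNase, so whole-cell readings overstate RNA and need nuclease controls.

Your fragments were chemically synthesised, however, so there is no genomic DNA in those wells to bind the dye. A DNase control would have nothing to remove. Go ahead and compare the blank-subtracted intensities, and report that the wild-type RNA gives more fluorescence than the disrupted version.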